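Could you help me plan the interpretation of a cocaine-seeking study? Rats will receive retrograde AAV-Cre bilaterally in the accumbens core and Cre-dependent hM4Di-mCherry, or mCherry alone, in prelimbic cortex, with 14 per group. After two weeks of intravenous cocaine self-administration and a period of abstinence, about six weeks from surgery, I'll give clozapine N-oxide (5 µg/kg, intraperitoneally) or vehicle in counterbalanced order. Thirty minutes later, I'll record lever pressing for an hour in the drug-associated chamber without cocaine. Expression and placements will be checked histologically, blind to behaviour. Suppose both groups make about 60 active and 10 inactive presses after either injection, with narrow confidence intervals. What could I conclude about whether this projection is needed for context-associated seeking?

You could conclude almost nothing about whether the projection is needed, because this dose is very unlikely to inhibit it. Systemic clozapine N-oxide is usually given to rats at roughly 1 to 10 mg/kg for hM4Di, so 5 µg/kg is about 200 to 2,000 times lower. It also enters the brain poorly and acts largely through the small fraction converted to clozapine, leaving negligible receptor activation at your dose.

Equal pressing is therefore what you would expect whether or not the pathway matters. Narrow intervals show only that this injection did little, and histology confirms expression without showing inhibition.

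Check whether the protocol should read 5 mg/kg. Use roughly 3 to 5 mg/kg, keeping the mCherry group to detect effects of the drug itself, and confirm inhibition at that dose, for example by reduced seeking-induced Fos in labelled neurons. If pressing is still unchanged with inhibition verified, you would have evidence that normal activity in these neurons is not required for seeking under your conditions.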